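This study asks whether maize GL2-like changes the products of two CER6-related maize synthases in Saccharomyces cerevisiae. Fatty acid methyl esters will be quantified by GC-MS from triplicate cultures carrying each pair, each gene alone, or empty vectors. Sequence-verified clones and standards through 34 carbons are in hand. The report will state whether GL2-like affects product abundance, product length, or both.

The primary analysis will use wild-type diploid cultures expressing the genes from GPD for 72 hours in selective glucose. A 48-hour GAL1 induction will be secondary, because it can make a maize protein that lengthens chains appear only to increase their abundance. Abundance and maximum length will be separate outcomes. Extension will require a longer product in the pair than in any control, reproduced in a second diploid. Because the cause of this dependence on conditions is unknown, any upper limit will be reported as provisional, with its promoter, sugar, harvest time and strain.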